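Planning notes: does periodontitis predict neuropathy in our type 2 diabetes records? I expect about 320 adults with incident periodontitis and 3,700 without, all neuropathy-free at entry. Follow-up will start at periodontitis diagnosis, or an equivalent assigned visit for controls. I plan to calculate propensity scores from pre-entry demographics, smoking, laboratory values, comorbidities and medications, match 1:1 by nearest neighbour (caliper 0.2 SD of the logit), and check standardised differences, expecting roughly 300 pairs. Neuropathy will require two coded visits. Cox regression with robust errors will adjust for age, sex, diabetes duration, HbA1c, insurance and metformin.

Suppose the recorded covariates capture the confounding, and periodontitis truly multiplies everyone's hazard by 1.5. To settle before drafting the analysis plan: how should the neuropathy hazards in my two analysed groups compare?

Matching will leave out about 3,400 of the 3,700 controls, so could the 300 retained create or distort an association? That would require selection to favour controls whose neuropathy risk differs from the risk their partners would have had without periodontitis. Here selection uses only pre-entry information, never the outcome, and by assumption those covariates capture the confounding. The retained controls will be unrepresentative of the full pool, probably with more smoking and poorer glycaemic control, but that is what makes them comparable to the exposed group. Losing about 20 exposed patients does not shift the true effect either, because everyone shares the same multiplier.

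Discarding controls costs some precision. As a rough illustration, 120 neuropathy events across both groups would give a standard error of about 0.19 for the log hazard ratio, and a 95% interval of roughly 1.0 to 2.2 around an estimate of 1.5. Any single estimate will therefore scatter around the true value. Hazard ratios also drift slightly towards 1 when risk factors are left out of the model, but adjusting for age, diabetes duration and HbA1c should keep that small.

I will keep the matching, balance checks and adjusted Cox model as planned. The periodontitis group should have a neuropathy hazard about 50% higher than its matched controls, giving a hazard ratio close to 1.5.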